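A hasty reader, seeing small calcium peaks in a mouse's visual neurons, might diagnose impairment. Yet a newer, faster indicator can give smaller peaks than its predecessor in healthy animals. Brief flashes fall between imaging frames, and the signal probably builds up less during bursts. The old norms no longer apply.

Similarly, someone used to human serum will expect the transporter ABCA1 to account for much of the cholesterol that macrophages release. With mouse serum its share is small, possibly because its preferred acceptor is scarcer. In both cases, a yardstick made for one class predicts too much in another.

**Exercise**

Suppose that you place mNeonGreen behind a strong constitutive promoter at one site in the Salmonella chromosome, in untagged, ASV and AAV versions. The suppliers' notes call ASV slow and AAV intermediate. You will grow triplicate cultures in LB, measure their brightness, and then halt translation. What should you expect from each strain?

**Solution**

The labels summarise performance in another setting, so predictions made from them will resemble that setting too closely. They come largely from GFP on plasmids, which corresponds to the older indicator or the human serum. We have changed both the fluorescent protein and its supply. The tempting answer, that AAV will be comfortably bright and ASV too sluggish, therefore risks selecting a reporter that shows nothing.

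The sizes of the effects must be learned by measurement. Expect the untagged strain to be visible and stable. AAV may be undetectable at single copy, probably because proteases consume the limited supply before it matures. ASV should keep about 60% of the untagged signal and halve in roughly an hour, since mNeonGreen is unusually sensitive to tags. Start with ASV, but check it, because laboratories do not all agree. Include nonfluorescent cells, read every ten minutes for three hours after arrest, correct for background and density, and find when the tagged-to-untagged ratio halves.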